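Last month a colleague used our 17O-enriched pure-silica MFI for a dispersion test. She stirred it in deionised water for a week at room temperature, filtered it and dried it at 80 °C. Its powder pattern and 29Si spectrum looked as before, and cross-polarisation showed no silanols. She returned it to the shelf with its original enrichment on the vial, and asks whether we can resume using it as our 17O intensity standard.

It needs recalibrating first. Even hydrophobic silica zeolites without detectable silanols admit a little water, and their bonds break and re-form with its oxygen. Diffraction patterns and 29Si spectra can barely change meanwhile, so her checks cannot vouch for the label. A week of stirring replaces roughly 10–50% of the oxygen, depending on the framework. For MFI, expect to lose about a third of the label, an estimate inferred from uptake. Compare the dried powder's short-flip-angle 17O MAS intensity per milligram with a never-wetted standard, correct the vial, and keep it dry.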